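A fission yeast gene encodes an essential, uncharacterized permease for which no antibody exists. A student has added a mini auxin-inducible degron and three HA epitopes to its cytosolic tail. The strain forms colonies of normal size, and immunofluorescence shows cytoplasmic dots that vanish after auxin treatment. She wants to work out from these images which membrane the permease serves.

Start with how the signal arises. Let D be the amount delivered to the working membrane and R the amount remaining earlier in the secretory pathway. The destination contributes D/(D + R) of the staining, whereas growth requires only that D exceed some minimum. A tag can therefore make R dominant without slowing growth. Auxin can remove both pools, and sister clones share the same bias, so neither check separates them.

Detecting that bias requires changing the tag. Build an otherwise identical knock-in with 3HA alone, and assign the membrane by co-staining this strain throughout the cell cycle. For both untreated strains, calculate each compartment's share as signal within its marker mask divided by total cell signal, after background subtraction. Include the endoplasmic reticulum and Golgi.

If the shares differ beyond clonal variation, provisionally trust 3HA. Reserve the degron for depletion, supported by rescue and an independent knockdown. This argument shows that the error is possible, but evidence on its frequency is thin. Small tags can also mislead, so check another tag position.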